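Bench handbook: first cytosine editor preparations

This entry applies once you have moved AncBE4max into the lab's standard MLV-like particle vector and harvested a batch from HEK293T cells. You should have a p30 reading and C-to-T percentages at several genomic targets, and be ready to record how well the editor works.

1. Check the fusion's Gag codons before recording an efficiency. Native ones can restrict editor supply despite healthy p30 readings.
2. Humanize only that segment, keeping its amino acids, because this can roughly double cargo.
3. Produce both versions together with unchanged helper, so batch differences cannot mislead you.
4. Measure editor and p30 by ELISA, since their ratio reveals loading.
5. Compare editing site by site at matched doses, as evidence across cell types is thin. If cargo and editing both improve, adopt the recoded construct.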